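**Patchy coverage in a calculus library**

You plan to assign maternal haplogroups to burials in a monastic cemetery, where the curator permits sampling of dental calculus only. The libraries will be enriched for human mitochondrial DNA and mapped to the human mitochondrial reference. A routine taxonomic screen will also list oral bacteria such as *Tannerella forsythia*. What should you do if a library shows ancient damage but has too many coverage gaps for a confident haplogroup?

Most people would first sequence the library more deeply, and that is sensible here as long as it still holds unread molecules.

Check the duplication rate. If it is low, sequence more. If it is high, prepare and enrich another library from the extract. Merge the data, remove duplicates within each library, and filter on mapping quality. Mask damaged read ends, estimate human contamination, and call the consensus, leaving poorly covered positions uncalled.

Gaps would need a different response if you were reconstructing *T. forsythia*. Other Tannerella species map to its reference, so apparent SNPs and missing genes can be differences between species. That work requires assembly, clustering by average nucleotide identity, and mapping against the relatives together before any evolutionary interpretation.

Your target, however, is the human mitochondrial genome. The bacterial names in the screen play no part in the haplogroup call, and resolving them would not change it. Keep the human reference, add coverage, and report each haplogroup to the level its covered diagnostic positions support.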